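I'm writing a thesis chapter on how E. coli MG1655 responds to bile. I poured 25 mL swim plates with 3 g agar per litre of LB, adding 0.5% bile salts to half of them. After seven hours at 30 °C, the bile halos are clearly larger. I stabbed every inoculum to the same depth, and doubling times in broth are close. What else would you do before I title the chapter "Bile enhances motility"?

Hold off on that title, because your bile plates may simply be easier to swim through. Agar this dilute can be softened by a fifth of your bile concentration. The size of the bias is unknown, and neither careful stabbing nor growth measurements address it.

Start with uninoculated bile plates containing 3.0, 3.5, 4.0 and 4.5 g agar per litre. At 30 °C, compare timed sinking of identical beads against your plain plates. Choose the match by firmness, never by halo size. Then run that concentration and those on either side, with and without bile, and graph expansion rate against firmness. Separate curves would favour a biological effect.

Next, grow cells to mid-log phase in each broth, rinse gently, transfer straight to identical plain plates, and take early readings. Equal halos here could just mean that the cells recovered.

Let microscopy decide the title. Track cells still in their respective broths, and compare the percentage swimming and path length per second. Until then, describe greater spreading and leave its cause open.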